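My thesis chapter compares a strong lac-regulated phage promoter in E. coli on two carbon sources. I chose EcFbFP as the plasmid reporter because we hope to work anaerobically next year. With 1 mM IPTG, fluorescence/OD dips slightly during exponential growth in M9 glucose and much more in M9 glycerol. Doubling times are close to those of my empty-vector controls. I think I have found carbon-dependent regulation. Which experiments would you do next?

Test the reporter before looking for a regulator. At high expression in minimal medium, EcFbFP can give this very pattern with a constant promoter, including the larger fall in glycerol. Degradation accounts for part of it. Synthesis may also exceed the flavin mononucleotide supply, although that has not been established. Normal growth does not rule it out.

1. Replace EcFbFP with iLOV, which tends to report more faithfully despite poorer flavin loading when purified. PpFbFP drifts too, and a degradation tag will not cure the problem.

2. Make a matching YFP construct, keeping your promoter, backbone and strain. This is the control your conclusion depends on. Grow all three reporter strains on both carbon sources at 0.01, 0.1, 1 and 10 mM IPTG. Aerate well, since YFP requires oxygen.

3. Measure iLOV and EcFbFP at 450 nm excitation and 495 nm emission. From each fluorescence/OD value, subtract the empty-vector value to get c. Background can be a substantial share of iLOV's weak signal.

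4. Find where each ln(OD) curve is straight, perhaps between OD 0.4 and 0.8. Fit the growth rate μ there, and compare constructs for burden.

5. Regress ln(c) on time in that window to get s, then compute net fluorescence production per biomass, c(μ + s). Expect s near zero at steady state and near −μ with no net production. More negative values require loss in addition to dilution.

6. Pursue regulation only if YFP also declines. If it stays flat, blot equal biomass from early, middle and late exponential phase. Less reporter protein suggests breakdown or reduced synthesis, whereas the same amount giving less light suggests missing flavin. Continue with iLOV wherever it follows YFP.

Knowledge of this drift rests on one strain and one strong promoter over a short growth window, and EcFbFP can perform well in rich medium, so let your own comparison decide. Before next year's anaerobic work, verify iLOV against mRNA without oxygen.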